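A cell biologist would assume that a familiar human line expresses a widespread enzyme. HepG2 liver cancer cells, however, have almost no RNA for the enzyme NSD1. An uneventful knockdown may be read as showing that the enzyme is dispensable.

Stocks can also contain too much. The yeast vector pESC-LEU includes a transfer RNA gene that reportedly interferes, by an uncertain route, with placing a cross-linker in proteins, so genuine contacts go undetected. Both materials contribute something that is credited to the experiment.

**Worked case**

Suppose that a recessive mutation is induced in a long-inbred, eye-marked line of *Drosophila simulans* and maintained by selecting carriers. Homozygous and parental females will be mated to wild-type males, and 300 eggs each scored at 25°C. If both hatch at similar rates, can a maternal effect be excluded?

The parental line, like the cells and the vector, is presumed sound because it is standard. Should it have a fertility defect, matching it would prove little, and an effect could be missed.

For this line that is only a suspicion. But in *D. melanogaster*, the *bw; st* parent can hatch just half its eggs, apparently through first-mitosis arrest, while balancer heterozygotes do well. Add outcrossed heterozygous mothers as the equivalent control. If they outperform the parent, stage about 150 timed, DAPI-stained embryos per cross to find where parental embryos stop. Compare genotypes with and without that class, and accept an effect if the mutant differs from two controls that now agree.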